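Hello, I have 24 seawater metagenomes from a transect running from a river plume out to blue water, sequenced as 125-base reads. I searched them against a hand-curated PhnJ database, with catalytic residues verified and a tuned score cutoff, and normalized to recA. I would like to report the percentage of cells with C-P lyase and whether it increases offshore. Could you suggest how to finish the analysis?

Before plotting anything, count phnI and phnM too. Curation validates your references, but a 40-residue fragment from another protein can still match them. Where carriers are rare, phnJ can run roughly tenfold above an obligate partner and even trend the opposite way.

Confirm that the three genes co-occur in reference genomes, noting extra phnM copies. Search each separately and calculate hits ÷ gene length ÷ mean copies per carrier. Divide by the mean hits per unit length of recA and several other universal single-copy genes.

At each station, the estimates should match within counting error and the scatter among those single-copy genes. Tabulate best-hit lineages as well, then recalculate using only lineages found for all three subunits. Search any surplus reads against a general protein database. False matches are the likely explanation for a surplus but remain unproven, and thin references could instead depress your lowest gene.

Claim an offshore increase only if all three show it. If they still disagree, publish every estimate, provisionally favoring the lower ones with sensible taxonomy.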